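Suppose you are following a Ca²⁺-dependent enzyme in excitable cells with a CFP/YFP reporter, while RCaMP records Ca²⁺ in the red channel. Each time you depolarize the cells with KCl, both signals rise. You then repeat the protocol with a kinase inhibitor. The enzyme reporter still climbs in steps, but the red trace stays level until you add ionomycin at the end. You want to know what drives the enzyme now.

It may well still be Ca²⁺. An indicator's occupancy is roughly Cⁿ/(Kdⁿ + Cⁿ), where C is the Ca²⁺ concentration and n is the Hill coefficient. Take n as 2 and let C rise from 50 to 150 nM. An early RCaMP, with a Kd around 1 μM, moves through about 2% of its range. YC-Nano50, at around 50 nM, moves through 40%. Ionomycin floods the cell, so that control tells you nothing about detecting small spikes.

So put YC-Nano50 and RCaMP together in sister dishes, without the enzyme reporter, since that also occupies cyan and yellow. Deliver the same pulses with and without inhibitor, adding it beforehand and including it in every wash. Normalize red intensity and the background-subtracted yellow/cyan ratio to baseline, and confirm that both track every untreated pulse.

Now judge spiking by YC-Nano50. Rises must follow the pulses, reverse, and exceed those from changing buffer alone. If they do, spikes persist in these parallel cells. They may still be smaller, because this sensor saturates and buffers Ca²⁺, which can conceal amplitude differences.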